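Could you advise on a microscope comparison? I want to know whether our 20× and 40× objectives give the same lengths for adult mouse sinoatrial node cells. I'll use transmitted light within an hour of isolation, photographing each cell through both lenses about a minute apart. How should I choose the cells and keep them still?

Bleaching needn't concern you, since you aren't using fluorescence.

Comparing hand-picked specimens can be treacherous when different kinds of individual enter the two samples. That happens with these cells in culture: after 40 hours in 10 mM butanedione monoxime (BDM), many can be short or round, yet picking the few remaining spindles suggests that nothing has changed. For such cultures, 20 µM (S)-nitro-blebbistatin can preserve length and spindle fraction, though experience is mixed and you'd want to check whole fields.

But that illusion requires the sample's membership to change, and each of your cells appears in both sets. However unusual a cell is, it is equally unusual under both lenses.

So use the customary 10 mM BDM to quiet contraction, and pick clear, well-attached spindles that fit within the 40× field. Trace each midline in both images and analyse the paired differences.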